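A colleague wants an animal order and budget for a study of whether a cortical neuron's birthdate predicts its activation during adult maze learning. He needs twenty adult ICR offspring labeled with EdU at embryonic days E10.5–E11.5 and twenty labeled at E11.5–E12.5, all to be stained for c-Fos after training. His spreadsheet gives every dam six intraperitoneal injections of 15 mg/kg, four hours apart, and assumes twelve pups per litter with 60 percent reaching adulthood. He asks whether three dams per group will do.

The order cannot be approved until the later group's injections are changed. His survival figure is reasonable for ICR litters dosed every four hours at E10.5–E11.5, where about two pups in five are lost. It does not carry over to E11.5–E12.5. Frequent injections then, probably on the schedule in his spreadsheet, leave almost all pups stillborn or abandoned. Buying a few extra dams would hardly help, and there would be no birthdate comparison to make in the maze.

For the earlier group, he can keep the six injections and calculate dams as adults needed divided by the product of litter size and surviving fraction. Twenty divided by 7.2 rounds up to three, with little to spare.

For the later group, he should give separate dams four injections of 15 mg/kg, six hours apart. This yields adults, but its survival rate is not established, so the 60 percent must come out of that row. Budget that group provisionally, order its dams in stages, and let the number weaned from the first litters set the remaining purchase.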